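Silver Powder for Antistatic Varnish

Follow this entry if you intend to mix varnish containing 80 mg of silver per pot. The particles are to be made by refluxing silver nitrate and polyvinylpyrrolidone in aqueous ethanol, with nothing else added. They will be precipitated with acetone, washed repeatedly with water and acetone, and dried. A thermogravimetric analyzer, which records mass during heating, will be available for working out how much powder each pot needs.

Use the residue after heating as the silver content. That reading runs high for polyvinylpyrrolidone-capped silver reduced with sodium borohydride and precipitated with acetone, because sodium borate survives both washing and heating. Here the reduction takes place in ethanol, and no ingredient contains boron, so borate cannot form.

1. Mix the dry batch and load about 10 mg into a tared alumina pan. Mixing makes this small portion representative of the jar.

2. Heat in air until the polymer has burned off and the mass is constant. Air is needed because an inert atmosphere can leave char, which would be counted as metal.

3. Divide the final mass by the starting mass to obtain the silver fraction. Use the mass as loaded, since the powder you dispense will carry the same moisture.

4. Divide 80 mg by that fraction to allow for the coating. If the fraction were 0.80, each pot would take 100 mg of powder.

5. Weigh out the calculated amount and stir it into the varnish.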